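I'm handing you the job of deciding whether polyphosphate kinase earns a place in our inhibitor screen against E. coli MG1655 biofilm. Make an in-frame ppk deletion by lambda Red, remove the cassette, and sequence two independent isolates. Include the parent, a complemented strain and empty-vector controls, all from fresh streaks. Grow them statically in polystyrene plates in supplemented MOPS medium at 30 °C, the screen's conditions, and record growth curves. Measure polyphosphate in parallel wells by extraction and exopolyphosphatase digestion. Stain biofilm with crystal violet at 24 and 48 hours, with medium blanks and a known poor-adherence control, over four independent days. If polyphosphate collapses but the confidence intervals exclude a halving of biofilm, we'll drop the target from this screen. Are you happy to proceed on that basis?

Dropping a target on a negative result requires that the deletion removes the activity and that the assay could have detected a loss of biofilm. On the genetics, ppk lies directly upstream of ppx, so a polar insertion could disturb polyphosphate breakdown as well as synthesis. An in-frame deletion with the cassette removed largely answers that concern. Two sequenced isolates and complementation also make it unlikely that a secondary mutation would mislead you.

Polyphosphate can be low in unstressed E. coli, which could make a collapse hard to demonstrate. However, you measure it enzymatically in parallel wells, and your rule applies only if it does collapse. A parent signal near the detection limit would leave the question open rather than wrongly reject the target. The same measurement would reveal any substantial pool maintained by another route.

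MG1655 can form modest biofilms, and its adherence varies with stock, medium and temperature. Your own parent, the blanks and the poor-adherence control will show whether there is enough range to see a halving. Growth curves help separate poor growth from poor attachment, while two time points help distinguish a delay from a lasting defect. Crystal violet will miss changes in antibiotic tolerance or architecture, but those do not decide a screen for reduced biomass.

Finally, a deletion is not identical to acute inhibition, because cells may adapt to losing the enzyme. Fresh streaks and independent isolates reduce the chance of suppressors, and complete loss is a reasonable test of what a selective inhibitor could achieve. The enzyme might matter more under starvation or on other surfaces, but you have matched the screen's conditions and limited the conclusion to them.

I am happy to proceed as planned, and I am fairly confident the design supports your decision rule. If polyphosphate collapses and the intervals exclude a halving at both times, the risk of discarding a useful target for this screen is low, and I would drop it.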